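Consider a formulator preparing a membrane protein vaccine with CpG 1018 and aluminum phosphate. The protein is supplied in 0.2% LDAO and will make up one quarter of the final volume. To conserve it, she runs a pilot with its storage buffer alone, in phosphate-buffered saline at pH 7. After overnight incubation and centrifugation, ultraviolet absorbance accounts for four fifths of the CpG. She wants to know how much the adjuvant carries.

Missing CpG can be counted as adsorbed only if it would otherwise have stayed dissolved. Here the stock contributes 0.05% LDAO, enough to remove CpG from neutral saline without visible solids. Precipitation is the likely mechanism. Since aluminum phosphate repels CpG, partial loss should first be treated as possible detergent incompatibility. The evidence is narrow and results differ among laboratories, so verify the effect locally.

Prepare replicate aluminum-free mixtures with no LDAO, a reduced level and the full 0.05%. Process them exactly like the pilot and read them against matched blanks. Concentration in mg/mL is A260/(25.6 × path length in cm).

Recovery is each concentration divided by that of the detergent-free mixture. A reference containing LDAO would conceal the problem by losing CpG itself. Trace any shortfall by omitting components in turn.

Once recovery is complete within replicate error, add adjuvant and calculate the bound fraction as 1 − (supernatant concentration/control concentration). Finally, confirm protein solubility and CpG recovery in the complete formulation, both fresh and stored.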